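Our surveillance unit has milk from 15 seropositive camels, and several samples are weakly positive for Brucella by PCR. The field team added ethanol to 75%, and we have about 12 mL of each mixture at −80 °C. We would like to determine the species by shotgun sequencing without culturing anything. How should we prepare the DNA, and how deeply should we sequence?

Deplete the camel DNA first, because it will otherwise take nearly all your reads. The ethanol need not deter you, as Brucella can remain detectable at a few tens of cells per mL after preservation and selective host lysis.

Under your approved biosafety procedures, thaw and mix 4 mL, centrifuge at 16,000 × g, and remove the supernatant carefully and completely. Resuspend in 200 µL of PBS, run the HostZERO depletion, and then bead beat in a precooled mill at 50 Hz for 3 minutes.

Losses relative to fresh milk are unknown, so begin with a few samples prepared both ways. Add negative milk, a control spiked before preservation, and kit blanks, which can expose spurious gains in families such as Pseudomonadaceae. Classify with Kraken2, verify hits with BLAST, and stay with depletion if the Brucella share rises distinctly above background.

Allow roughly 1,000 Brucella reads for a species call. If your pilot gave 25 per million, for example, you would need 40 million reads. Map them to candidate genomes and select the one with the fewest SNPs per covered base.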